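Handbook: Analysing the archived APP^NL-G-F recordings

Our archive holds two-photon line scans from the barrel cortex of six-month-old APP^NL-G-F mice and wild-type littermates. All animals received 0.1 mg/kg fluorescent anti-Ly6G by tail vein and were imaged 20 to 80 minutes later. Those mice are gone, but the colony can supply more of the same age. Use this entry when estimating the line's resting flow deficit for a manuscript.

Such data arise when one session is used to capture both neutrophils and flow, so every recording follows the antibody. Even this non-depleting dose can lift flow in the model while leaving wild-types apparently unchanged, probably through weaker neutrophil adhesion. The archived deficit is therefore likely to be partly rescued.

1. Record age-matched mice of both genotypes before injection and 20 to 80 minutes afterwards, in the same regions. Evidence is scant and differs between labs, so we must measure the effect ourselves.
2. Include isotype controls to remove drift, and test the genotype-by-treatment interaction to see whether responses differ.
3. Estimate the untreated deficit as 1 − (1 − d)(1 + w)/(1 + a), which undoes each group's rise. Here d is the archived fractional deficit, and a and w are the fractional antibody-evoked rises in model and wild-type mice. Hypothetically, d = 0.12, a = 0.10 and w = 0 give 20%.
4. Propagate all three uncertainties, and compare with the new animals' baseline deficit as a check.
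5. Without calibration, report a post-antibody deficit and call it a probable underestimate. Never borrow a factor, because doses and models differ.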